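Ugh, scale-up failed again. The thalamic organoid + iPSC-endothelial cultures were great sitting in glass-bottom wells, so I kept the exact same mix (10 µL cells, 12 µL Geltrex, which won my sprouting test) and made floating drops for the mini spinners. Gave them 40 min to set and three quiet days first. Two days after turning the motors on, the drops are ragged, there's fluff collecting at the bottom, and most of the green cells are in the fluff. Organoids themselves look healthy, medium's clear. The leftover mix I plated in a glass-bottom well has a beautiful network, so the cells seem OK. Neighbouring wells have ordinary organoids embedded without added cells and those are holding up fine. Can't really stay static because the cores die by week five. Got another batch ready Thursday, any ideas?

Your gel is probably too dilute for stirring. It's only 55% Geltrex, and the glass was supporting it. Even 60% is fragile, so aim for about 80%. That may sprout poorly in gel alone, but the drop is a temporary carrier: as it degrades, cells reach the organoid and form networks there. For Thursday:

1. Pellet the same number of cells and resuspend in about 4 µL plus 18 µL Geltrex, removing carryover medium from the organoid. Compare with your old mix, since lots and spinners vary.
2. Endothelial cells may also be digesting the gel, so include cell-free drops at both strengths. If dilute blanks fray, blame dilution. If only cellular drops do, try fewer cells or a thin outer coat of neat Geltrex.
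3. Shear may contribute, so start slower and ramp up over several days.

You could spin the blanks today for an early answer. Judge networks on the organoids, allowing longer for denser gel. Only if those stay poor, try 70% or coat your original mix. Keep a few on a gentle orbital shaker as a fallback.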